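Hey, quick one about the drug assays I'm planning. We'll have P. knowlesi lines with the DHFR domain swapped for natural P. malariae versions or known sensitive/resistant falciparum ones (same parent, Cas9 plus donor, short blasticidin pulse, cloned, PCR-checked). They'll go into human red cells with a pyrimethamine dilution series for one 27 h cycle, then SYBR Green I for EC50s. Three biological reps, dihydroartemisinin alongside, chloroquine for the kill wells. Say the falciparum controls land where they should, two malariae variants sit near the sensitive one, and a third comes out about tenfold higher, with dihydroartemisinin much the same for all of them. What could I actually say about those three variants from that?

The SYBR assay was developed for falciparum and relies on DNA-free host cells and on untreated parasites replicating their DNA during exposure. Your system meets both conditions: 27 hours covers a knowlesi cycle, and pyrimethamine blocks DNA synthesis within that cycle. The chloroquine wells account for the starting DNA.

Could making the lines shift susceptibility by itself? A human DHFR marker certainly would, but blasticidin selection confers no antifolate resistance. Your falciparum controls went through the same procedure and landed correctly, and similar dihydroartemisinin values argue against a general change in drug response. Clonal growth differences might move an EC50 modestly, but are very unlikely to produce a selective tenfold shift.

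You could therefore say that two malariae variants are pyrimethamine-sensitive, comparable to the sensitive falciparum allele, and that the third DHFR domain confers about tenfold lower susceptibility in the same knowlesi background. Report that shift alongside the resistant falciparum control. Weaker drug binding is the likeliest mechanism, although if the variant carries several substitutions you would need individual swaps to assign responsibility. It is good evidence of a resistance allele in vitro, without telling you the rate of clinical treatment failure.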